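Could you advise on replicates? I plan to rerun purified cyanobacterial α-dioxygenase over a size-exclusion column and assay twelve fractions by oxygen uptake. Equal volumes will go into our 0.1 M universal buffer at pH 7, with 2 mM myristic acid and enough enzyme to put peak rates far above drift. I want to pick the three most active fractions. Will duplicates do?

One concentrated, unvaried ingredient always makes me pause, since sheer abundance can turn a slight interaction into a large bias. In chloride-deprived neurons, for instance, plentiful buffer can leave recycled vesicles incompletely acidified, probably by outmatching a limited proton pump. Phosphate and some sulfonate buffers can inhibit α-dioxygenases, so a universal mixture can distort a pH profile. That job calls for separate acetate, Tris and glycine buffers, compared at matched pH.

To mislead you, though, the inhibition would have to differ between samples or bury the signal. You have one enzyme, one pH and ample activity. Every rate may well be low, but the order will stand.

Keep your buffer and run duplicates, once in elution order and once in reverse. Subtract the drift and take the three highest means.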